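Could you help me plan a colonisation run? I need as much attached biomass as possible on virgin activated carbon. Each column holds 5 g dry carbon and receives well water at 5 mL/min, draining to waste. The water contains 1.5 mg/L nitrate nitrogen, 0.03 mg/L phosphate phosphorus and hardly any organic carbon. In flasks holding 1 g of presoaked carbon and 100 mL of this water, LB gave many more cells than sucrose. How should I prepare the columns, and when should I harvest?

Use sucrose. Your flasks favoured LB because it carries nitrogen and phosphorus, but flowing water will replenish both while the sucrose stays adsorbed. Under those conditions, sucrose can give several times more biofilm.

1. Work out the cumulative supply, which is concentration × flow × time ÷ dry carbon mass. Eight days bring 57.6 L through each column, providing about 17 mg nitrogen and 0.35 mg phosphorus per gram. Your flasks provided only 0.15 mg and 0.003 mg.

2. Compare this with demand. At a molar C:N:P ratio of 100:10:1, 10 mg substrate carbon requires about 1.2 mg nitrogen and 0.26 mg phosphorus. That assumes complete consumption and is probably generous. Your columns cover both needs, while your flasks covered neither. If supply ever falls far short, raise the flow.

3. Shake each 5 g portion in 250 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Do not substitute acetate, which adsorbs poorly, or glucose, which washes off readily.

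4. Confirm uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass. Aim for about 10 mg per gram.

5. Rinse briefly, pack, and run the well water once-through, without recirculating it. It supplies the inoculum as well as the minerals. Run an unloaded column alongside.

6. Harvest near day eight. The timing of the peak is approximate, so sample on either side if you can.

7. Sonicate the granules, count cells by flow cytometry, and report them per dry gram. Treat all samples identically, because one sonication may release less than half the cells.

Expect a low-diversity biofilm, generally sparser than that of a mature filter. By about two months it will resemble the unloaded control. This guidance rests on a single groundwater, and a small flowing LB column would let you check the ranking in yours.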